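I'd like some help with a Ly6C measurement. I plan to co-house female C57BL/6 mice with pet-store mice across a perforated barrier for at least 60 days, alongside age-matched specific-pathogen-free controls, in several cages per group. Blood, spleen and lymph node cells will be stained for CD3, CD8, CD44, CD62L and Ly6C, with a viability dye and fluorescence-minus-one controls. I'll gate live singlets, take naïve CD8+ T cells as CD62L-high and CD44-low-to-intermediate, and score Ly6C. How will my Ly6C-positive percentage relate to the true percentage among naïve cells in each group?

The measured percentage depends on how cleanly the gate isolates naïve cells. Microbial exposure expands effector and memory CD8 T cells, many of which express Ly6C, so any that enter the gate could inflate the co-housed value. Most effectors, however, are CD62L-low, while central and virtual memory cells are CD44-high. The main candidates are very recently activated cells and the dim edge of the memory population. Activation raises CD44 within about a day or two and typically lowers CD62L early, so few cells should be in that transition after 60 days.

A rough calculation shows the scale. If 30% of true naïve cells were Ly6C-positive and 5% of the gate consisted of contaminants that were 90% positive, the reading would be 33%. Producing a false rise from 30% to 50% would require contaminants to make up a third of the gate. That is implausible with a well-resolved CD44-high population excluded. Genuine naïve cells can also express Ly6C, and type I interferon increases it without antigen recognition, so positivity does not itself imply previous activation.

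Loss of cells from the gate is another possibility, because CD62L is shed during warm or prolonged handling. This would distort the percentage only if substantial shedding differed between Ly6C-positive and Ly6C-negative naïve cells. With fresh samples processed promptly and kept cold, it should mostly cost a few events.

The Ly6C-positive percentage should therefore closely track the true naïve percentage in both groups, with at most a small upward bias, roughly a few percentage points, in co-housed mice. A substantial group difference can be read as a real change within the naïve compartment. Each tissue should be compared separately using the same CD44 boundary for both groups, and reanalysing the lower part of the CD44 gate offers a simple check that the difference persists.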